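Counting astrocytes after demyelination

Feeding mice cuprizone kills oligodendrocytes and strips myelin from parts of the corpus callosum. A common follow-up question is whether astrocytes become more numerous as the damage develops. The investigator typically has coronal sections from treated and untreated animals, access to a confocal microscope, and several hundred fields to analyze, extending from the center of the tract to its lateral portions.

Most people first try S100B, because it fills cell bodies that software can readily outline. At the demyelinating midline this works well, provided SOX10-positive oligodendroglia are excluded. Laterally, however, a third or so of astrocytes may lack S100B, in healthy animals too. Cells gaining or losing the protein can then create or conceal a difference in number.

The marker should therefore be chosen by subregion and condition, with GFAP preferred in demyelinated lateral fields. Because the size of the shortfall rests on little evidence, measure it locally and never apply a borrowed correction factor. Label sections from each group for both proteins, SOX10 and DAPI. Within each subregion, take all SOX10-negative cells bearing either astrocyte marker and calculate the fraction each marker detects. Favor a fraction that is high and stable across groups, remembering that cells lacking both remain unseen.

Only then design the scoring. For GFAP, segment nuclei in three dimensions, require a surrounding signal continuous with a soma or emerging processes, and verify by blinded manual counting. Since GFAP rises with reactivity, claims about total number require an independent marker.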